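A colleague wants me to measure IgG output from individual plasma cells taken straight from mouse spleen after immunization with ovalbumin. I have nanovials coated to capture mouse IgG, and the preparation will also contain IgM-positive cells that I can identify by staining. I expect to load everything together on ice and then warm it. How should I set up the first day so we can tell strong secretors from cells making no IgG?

With cultured human B cells, ice isn't enough. Nanovials holding IgM-positive cells gain false IgG signal during bulk loading, and soluble anti-IgG reduces it. My mouse cells will share a liquid too, but the benefit isn't established for freshly isolated plasma cells, so day one will be a test.

I'll halve one preparation. One half gets soluble anti-mouse IgG before meeting the nanovials, and the other gets none. As a starting point I'll borrow the human recipe of 244,000 cells in 50 µL, plus 5 µL of blocker to reach 25 µg/mL.

Both halves then go, unwashed, onto ice with about 1.4 nanovials per cell and 1 mL of biotin-free medium for an hour. I'll rinse each twice on a strainer with 1 mL of wash buffer, so no blocker lingers to compete with real secretion. Then come 30 minutes of rotation at 37 °C in blocker-free medium and staining on ice.

If blocking dims the IgM-positive cells' nanovials while the bright population stays bright, I'll adopt it. If the halves look alike, I'll leave it out.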